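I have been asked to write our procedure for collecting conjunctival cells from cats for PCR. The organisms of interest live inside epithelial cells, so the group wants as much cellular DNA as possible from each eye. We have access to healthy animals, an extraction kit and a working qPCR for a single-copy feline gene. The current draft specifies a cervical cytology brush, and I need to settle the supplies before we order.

What I need is DNA in the eluate. To get there, cells must be reached, detached, retained and released, and stiff bristles mainly help with detachment. On healthy feline conjunctiva I should expect roughly five times more host DNA from a small, soft flocked swab, so that goes into the draft. Better fit and release are plausible reasons, though unproven.

The evidence covers few devices and only one extraction method, so I will check ours. Each cat gets the swab in one eye and the brush in the other, with sides randomised. For 80% power I need about 8 × (SD/difference)² + 2 cats, which is 34 to detect one cycle if I assume the paired differences have an SD of two. I will recruit spares, since inflamed or infected cats must be excluded.

After identical storage and extraction, I will run duplicate qPCRs with a standard curve, subtract swab Ct from brush Ct within each cat, check normality and apply a paired t-test. The swab's relative yield is (1 + E)^(mean ΔCt), where E is 1 for perfect doubling.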